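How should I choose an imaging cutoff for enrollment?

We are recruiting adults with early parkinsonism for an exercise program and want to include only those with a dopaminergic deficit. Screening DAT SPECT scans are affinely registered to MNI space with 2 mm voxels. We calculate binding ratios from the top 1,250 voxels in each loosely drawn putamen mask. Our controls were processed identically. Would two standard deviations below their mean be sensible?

Your count stays at 1,250 even though affine registration changes striatal size. Striata scale roughly as intracranial volume^0.4, so small heads acquire oversized ones. Sampling just their brightest core inflates binding and could exclude eligible patients.

Use the top **round(1250 × DET^0.6)** voxels instead, where DET is the absolute determinant of the native-to-template affine in millimeters. Smaller heads must give larger DET. Reprocess controls and candidates, check that control binding now depends less on DET, and only then set your cutoff, using each person's lower side.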